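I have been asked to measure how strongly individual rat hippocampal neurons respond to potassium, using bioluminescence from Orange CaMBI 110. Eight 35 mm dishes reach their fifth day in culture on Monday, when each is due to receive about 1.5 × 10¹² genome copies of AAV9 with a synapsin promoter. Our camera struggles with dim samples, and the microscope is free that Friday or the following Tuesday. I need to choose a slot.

Tuesday tempts me because more sensor should mean more light. But overexpressed CaMBI 110 collects into puncta, and those cells, though still fluorescent, barely luminesce and do not respond. At this dose, aggregation can be extensive by day 5. I will take Friday, day 4 after transduction.

Tuesday can be my backup only with younger cultures, so I will plate a second batch for transduction on Friday.

The evidence for that timing is thin, so from Thursday I will count punctate cells daily at high magnification. I will record once fluorescence is diffuse and a sister dish, given 100 µM furimazine, brightens with 30 mM potassium.

What if the light is weak? I will look at fluorescence before postponing. Faint, even cells may need another day, whereas puncta mean starting again with earlier imaging or less virus. I can collect more light with a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.

Punctate cells would drag my average down, so I will exclude them before viewing responses and report their fraction.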